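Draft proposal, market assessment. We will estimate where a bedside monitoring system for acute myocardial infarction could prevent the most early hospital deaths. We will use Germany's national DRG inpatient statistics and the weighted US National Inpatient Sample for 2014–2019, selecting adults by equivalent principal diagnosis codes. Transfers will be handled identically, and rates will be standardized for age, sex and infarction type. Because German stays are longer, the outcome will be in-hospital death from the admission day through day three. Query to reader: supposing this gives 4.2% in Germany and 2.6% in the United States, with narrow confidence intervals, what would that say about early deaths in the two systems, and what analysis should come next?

Your comparison rests on a patient with the same clinical course entering both databases, so it helps to follow one from the ambulance onward. Someone who dies at home is missing from both, which limits what you can say about infarction mortality overall but hardly matters for a bedside monitor. Someone who arrives in shock and dies in the emergency department an hour later is another matter. In Germany, that treatment is generally billed as an inpatient case. In the United States, a patient who dies before formal admission ordinarily has only an emergency department record and never enters the National Inpatient Sample.

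That difference falls squarely on your outcome, because infarction deaths cluster in the first hours. The gap is 16 deaths per thousand, so roughly 16 or 17 uncounted deaths per thousand US admissions would erase it. I cannot tell whether there are that many, but half as many would already change your market estimate. Standardization cannot restore absent patients, and narrow intervals say nothing about them.

The other differences worry me less. Your short window removes most of the effect of longer German stays, and few US patients discharged that quickly will die by day three. Identical transfer rules and adjustment for infarction type reduce the obvious case-mix problems, although neither changes where the record begins.

The missing deaths can be sought in the Nationwide Emergency Department Sample, provided admitted patients are not counted twice. Some will be coded only as cardiac arrest, so the recovery will be incomplete. Timing therefore matters too: a gap concentrated on the admission day would fit a recording difference, whereas one persisting among that day's survivors would be harder to explain this way.

The figures would show higher recorded inpatient mortality in Germany, without establishing worse early survival or more preventable deaths. I am confident the admission boundaries differ, but unsure how much of the gap that explains. Next, add US emergency department infarction deaths before admission to both numerator and denominator, and repeat the comparison with the first day separated from days one through three. Do not rank the markets before then.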